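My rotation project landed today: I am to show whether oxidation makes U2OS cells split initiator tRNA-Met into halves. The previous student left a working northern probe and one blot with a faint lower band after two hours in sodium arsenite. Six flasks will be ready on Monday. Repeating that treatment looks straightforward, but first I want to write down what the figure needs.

The figure needs cleavage that an antioxidant prevents. Arsenite's survives N-acetylcysteine, while menadione's disappears. I'll therefore give 100 µM menadione or vehicle for 2 hours, each with or without 5 mM N-acetylcysteine.

The band should be stronger too. Menadione both releases RNases from RNH1 and oxidatively blocks the ligase RTCB, whereas arsenite manages just the release and peroxide just the block.

Reports from elsewhere disagree, so Monday's blot must test this in my hands. The two spare flasks get a non-thiol antioxidant, with and without menadione, in case N-acetylcysteine simply consumes the drug.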